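A cardiac physiologist would naturally expect ranolazine to shorten a mouse heart cell's action potential, since it inhibits a sodium current that delays electrical recovery. Instead, recovery takes longer, probably because the drug also reaches unidentified currents. The more selective eleclazine gives the expected shortening.

The general point is that a drug can hit its target while something else determines the result.

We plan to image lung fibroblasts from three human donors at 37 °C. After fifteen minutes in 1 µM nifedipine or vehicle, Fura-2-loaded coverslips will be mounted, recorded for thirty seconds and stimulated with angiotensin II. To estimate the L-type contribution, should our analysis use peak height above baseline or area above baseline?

Both measures take their zero from a sample that has already been treated. If a treatment shifts the measured quantity by a second route, that shift is silently built into the target's estimated role.

- The advertised targets are late sodium current in the heart and L-type channels here.
- The shared readouts are recovery time and cytosolic calcium.
- The extra effects are delayed recovery and a possible calcium rise before stimulation.
- The errors can differ: ranolazine hides a real contribution, whereas a raised baseline could invent one.

Neither measure is safe yet. Nifedipine alone, even at 1 µM, can elevate lung fibroblast calcium, though how widely this holds is unknown. For each donor, first test 50 mM KCl, replacing equimolar NaCl, and confirm responsiveness with angiotensin. Without depolarisation-evoked entry, an L-type contribution is unlikely. With it, record fresh cells for two minutes before nifedipine and throughout its application. Subtract each cell's pre-drug mean from its background-corrected 340/380 ratio, and compare with vehicle. If the drug produces a rise, change to an unrelated blocker and test it alone. If it is silent, add angiotensin and compare peak and plateau with same-day vehicle runs, using coverslips as replicates within each donor.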